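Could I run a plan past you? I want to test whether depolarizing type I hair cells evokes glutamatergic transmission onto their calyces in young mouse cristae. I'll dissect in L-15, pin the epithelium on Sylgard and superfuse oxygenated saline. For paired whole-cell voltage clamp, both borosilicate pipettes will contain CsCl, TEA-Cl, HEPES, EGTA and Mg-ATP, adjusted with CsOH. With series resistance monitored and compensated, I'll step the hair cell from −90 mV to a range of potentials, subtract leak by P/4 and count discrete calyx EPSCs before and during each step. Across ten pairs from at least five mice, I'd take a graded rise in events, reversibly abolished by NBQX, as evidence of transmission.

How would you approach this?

Once the patch ruptures, the hair cell begins exchanging its contents with the pipette. Cytosolic glutamate and other small molecules wash out, so release could fade. However, already filled vesicles retain transmitter, ribbon synapses hold a substantial reserve, and Mg-ATP supports priming. EGTA binds calcium slowly enough that ordinary concentrations should spare much of the release close to calcium channels. Rundown could resemble drug block, but would not explain recovery after NBQX is removed.

At −90 mV, the calcium channels are closed and available, while the type I cell's low-voltage-activated potassium conductance may already be partly open. That conductance passes appreciable caesium, so it could cause voltage error and make P/4 subtraction imperfect. This would matter for measuring calcium currents or exact voltage dependence. Here series resistance is monitored and compensated, and subtraction errors would not generate discrete, NBQX-sensitive events in the calyx.

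During a step, the calyx also experiences ion accumulation and electrical coupling across its narrow cleft. These can produce nonquantal currents, but such currents follow the step and should persist in NBQX. The afferent may receive type II hair cell inputs as well, although these should contribute mainly to the baseline count and are unlikely to track steps delivered to one type I cell. Reaching the enclosed hair cell can disturb the calyx, and quantal events may be sparse. Both make silent pairs hard to interpret without undermining a positive result.

I would go ahead as planned. A graded rise in discrete events that disappears in NBQX and returns on washout would be good evidence of glutamatergic transmission under these recording conditions. I am fairly confident that the risk of a false positive is low, though less sure how many pairs will release briskly and last through the washout.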